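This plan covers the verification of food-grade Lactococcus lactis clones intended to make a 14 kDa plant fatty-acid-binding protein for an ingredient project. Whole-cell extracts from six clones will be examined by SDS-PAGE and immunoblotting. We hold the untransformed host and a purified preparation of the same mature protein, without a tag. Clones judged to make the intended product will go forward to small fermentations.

The positional reference will be purified protein added to host extract. A small protein can travel more slowly in lysate than it does alone, so requiring a match to clean standard could eliminate good clones. This behaviour is known for CfaB in E. coli lysates in one laboratory, and its cause is unidentified. We will therefore test for it in Lactococcus without assuming a correction.

Host and clones will be grown, extracted and loaded identically by cell equivalents. Standard will be mixed into one portion of host extract before sample buffer, at roughly the signal expected from the clones. Every gel, including the first, will carry neighbouring lanes of clean standard, supplemented host extract, clone extract and host extract alone.

The gap between the first two lanes will measure any extract effect, and replicate gels will establish the alignment tolerance. A clone will advance when its band matches the supplemented extract and has no counterpart in the host alone. Doubtful clones will be rerun with standard added to their own extract. A single intensified band will support identity, while a doublet will prompt checks for altered processing or degradation.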